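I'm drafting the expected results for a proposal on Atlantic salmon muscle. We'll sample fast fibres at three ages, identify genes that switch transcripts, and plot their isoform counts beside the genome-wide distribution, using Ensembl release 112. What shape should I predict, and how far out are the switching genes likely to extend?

The far end of a distribution can be set by the procedure that records it. If that procedure stops adding entries at a fixed number, all groups share the same boundary, however different they are beyond it.

For this release, expect one isoform to be commonest across the genome, and nothing above ten, which is probably an annotation cap. Switching genes should sit further right, partly because switching requires two isoforms, but they can't pass ten either. You could mistake that for an absence of very complex genes.

Write into the proposal that ten will be interpreted as "ten or more". Commit to checking the unfiltered counts first, ending the histogram with an open-ended bin, and reporting each set's share in it. For numerical comparisons, use a background that passed the same filters, exclude ceiling genes from both means, and say that those means apply only below ten.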